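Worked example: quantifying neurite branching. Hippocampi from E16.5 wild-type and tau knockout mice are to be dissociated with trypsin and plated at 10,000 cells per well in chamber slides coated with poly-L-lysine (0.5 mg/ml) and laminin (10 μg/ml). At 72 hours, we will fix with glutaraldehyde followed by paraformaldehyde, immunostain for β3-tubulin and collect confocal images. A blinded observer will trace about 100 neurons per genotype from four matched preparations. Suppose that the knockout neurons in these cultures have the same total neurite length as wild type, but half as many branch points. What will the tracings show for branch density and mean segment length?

I start with what a tracing responds to, which is β3-tubulin in processes bright enough to follow. Actin-rich filopodia will mostly be invisible, so I am counting microtubule-containing branches. Could tau loss make real branches too faint to see? Dimmer staining would have to hide a large share of them to distort a twofold difference. That seems unlikely, since knockout neurites still contain abundant microtubules and glutaraldehyde preserves them well. Its autofluorescence affects both genotypes and should be weak beside this stain. If branching were really unchanged, I would expect matching counts, with occasional crossings mistaken for branches in both groups.

I also wonder about laminin, which promotes outgrowth and could mask or accentuate a genotype effect. That would matter if I were extrapolating to another substrate or to the brain. Here both genotypes share the coating, and the equal length and halved branching are stipulated for these very cultures, so it cannot change the answer.

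Next I need to count segments, meaning stretches between the soma, branch points and tips. A neuron with N primary neurites and B bifurcations has N + 2B segments. Halving B leaves the N term intact, which matters in young neurons with few branches. As a rough illustration, five primary neurites and six branch points give 17 segments, while five and three give 11. With equal total length, the mean segment is then about 1.55 times as long.

I therefore expect the knockout tracings to show half the branch density, measured as branch points per unit length, and longer segments. If primary neurite number is unchanged, mean segment length rises by a factor of (N + 2B)/(N + B), where B is the wild-type count. That is roughly 1.5-fold for plausible 72-hour neurons, approaching twofold only in heavily branched cells.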